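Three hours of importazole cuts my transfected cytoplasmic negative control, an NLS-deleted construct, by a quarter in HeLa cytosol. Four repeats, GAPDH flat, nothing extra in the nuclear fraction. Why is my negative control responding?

Most likely importazole is reducing the total amount of your construct, independently of its import. It can lower transiently expressed proteins within three hours, even non-nuclear ones, while abundant, long-lived GAPDH barely changes. This doesn't happen with every protein or system and the mechanism is uncertain, so check it directly.

Split one transfection into DMSO and drug wells, then compare whole-cell SDS lysates, including floaters, alongside your fractions and final pellet.

1. If the total falls, suspect reduced synthesis first. Repeat with cycloheximide, about 50 µg/ml, in both arms. If the gap disappears, synthesis is the likely explanation. If it persists, suspect faster degradation and test for rescue with 10 µM MG132.

2. If including floaters restores the signal, you are selectively losing transfected cells, which GAPDH from untransfected neighbours would conceal. Use less DNA and allow another day of recovery.

3. If the total holds and the pellet gains signal, the protein is becoming insoluble. Lower its expression and check the medium for drug precipitate.

For the next experiment, try one to two hours or a lower dose, and cotransfect plain GFP to reveal general expression effects, though its long half-life can hide a brief drop in synthesis. A stable line is the fallback.

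Your NLS-containing construct may suffer the same loss, so its cytosolic band can weaken even while import is blocked. Blot its whole lysate too, report its nuclear signal relative to its own total, and infer impaired import only if that ratio reproducibly falls. Don't simply subtract 25%, since the two proteins may turn over differently.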